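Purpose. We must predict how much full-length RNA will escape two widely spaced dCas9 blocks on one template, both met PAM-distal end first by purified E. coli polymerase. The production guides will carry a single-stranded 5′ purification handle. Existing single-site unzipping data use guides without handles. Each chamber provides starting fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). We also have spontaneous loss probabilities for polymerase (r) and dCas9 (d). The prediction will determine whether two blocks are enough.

The existing rates will probably underestimate escape. An unpaired 5′ handle weakens dCas9 in this orientation, likely because it helps the guide peel away as polymerase rezips the bubble. That error compounds across sites: if passage rises by half at each, escape more than doubles.

We will therefore remeasure each site with the production guide beside its unmodified version, holding chase time and GreB constant. The tail effect is thinly documented, so no borrowed correction will do. We will also test a six-nucleotide inverted repeat in place of the handle, since pairing with the displaced DNA strand bridges the bubble and strengthens blocking.

After the chase, U is the fraction with polymerase over 60 base pairs upstream of the target, and F is the fraction that is bare or has polymerase downstream. Using each guide's own d, we calculate:

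c = 1 − U/[(A + B)(1 − r)]

q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

We will multiply the two rates, assuming occupied, independent sites, and check that prediction by run-off on the two-site template. If escape is too high, we will drop the handles or use bridging guides before adding a third block.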